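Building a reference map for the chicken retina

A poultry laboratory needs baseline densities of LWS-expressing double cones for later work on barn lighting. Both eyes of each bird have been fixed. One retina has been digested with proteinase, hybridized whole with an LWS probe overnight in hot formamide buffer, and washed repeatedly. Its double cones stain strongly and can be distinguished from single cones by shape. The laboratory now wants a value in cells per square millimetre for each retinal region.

The digestion and hot incubation matter here, because photoreceptors lie exposed on the tissue surface. Such processing apparently detaches cones, which depresses densities and warps regional patterns. Use the stained retina only to confirm that double cones express LWS throughout, and in how many members. Then count pairs by shape in the fixed, unhybridized fellow retina, divide by frame area, and multiply by the number of positive members per pair. Evidence for this loss is limited and comes from fish, so assess it in birds by comparing matching regions of the two eyes.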